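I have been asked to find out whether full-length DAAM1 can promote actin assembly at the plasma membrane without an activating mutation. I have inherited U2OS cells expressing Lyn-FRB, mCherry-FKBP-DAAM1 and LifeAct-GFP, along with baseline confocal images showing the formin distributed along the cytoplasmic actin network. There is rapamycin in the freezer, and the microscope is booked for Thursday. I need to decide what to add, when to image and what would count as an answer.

Ordinarily I would add rapamycin and wait a few minutes, but that requires a protein that can diffuse to the anchor. Actin appears to retain DAAM1, so even an hour could deliver very little, and I might wrongly call it autoinhibited. Waiting a day would be toxic.

I will include free FKBP in a third color. If rapamycin moves only that control, I need to release the formin first. After a baseline, I will add 500 nM latrunculin A together with 1 µM rapamycin and take at least one frame a minute for roughly 15–20 minutes. My cue is the appearance of short-lived, micron-sized actin nodes, with DAAM1 at the membrane. Then I will wash three times within three minutes in warm medium containing 1 µM rapamycin, leave that on, and resume imaging at once, since regrowth starts in two to three minutes.

I will look for more edge actin and less central actin than in cells pulsed and washed without rapamycin. That would show redirected regrowth. Attributing polymerization to DAAM1 itself would take further tests, such as an assembly-defective mutant.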